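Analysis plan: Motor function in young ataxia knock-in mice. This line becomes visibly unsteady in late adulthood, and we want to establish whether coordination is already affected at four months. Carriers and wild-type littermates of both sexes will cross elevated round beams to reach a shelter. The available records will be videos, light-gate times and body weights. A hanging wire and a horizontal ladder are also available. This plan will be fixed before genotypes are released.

**Rationale.** Walking success will be a main outcome. A carrier that cannot walk a beam may crawl across in an ordinary time, so timing alone could miss early disease. Clasping might also reduce opportunities to slip, although that is an inference.

**Collection.** We will pilot 12, 10, 8 and 6 mm beams with controls to confirm that they range from easy to difficult. After two training days, we will film three trials per diameter, widest first, with the belly and hindlimbs visible.

**Classification.** Before examining times or slips, a blinded scorer will assign every trial to one category. A walk has the belly clear and paws stepping on top. A crawl involves belly dragging or clasping the sides. A failure is a fall, jump or slip requiring rescue.

**Main comparison.** Each mouse's walking success will equal walked trials divided by attempted trials, including failures. At each diameter, Fisher's exact test will compare genotypes on the proportion of mice walking at least two of three trials, with a threshold of 0.0125 (0.05/4). Diameters will remain separate because an effect may be confined to intermediate beams or to the narrowest.

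**Times and slips.** We will measure time and hindlimb slips over the central 70 cm and report both by diameter and style. Analyzing only walks could remove the most affected carriers. If every mouse walks, these measures will carry the interpretation.

**Confirmation.** We will examine weight and wire hanging as explanations for crawling. On the ladder, we will assess short steps, interlimb coordination and irregularity, calculated as CV2, the mean of 2|b − a|/(a + b) over consecutive step times a and b.

**Interpretation.** More crawling with similar times will support a deficit concealed by changed strategy. We will report no detected impairment only if style, failures, slips and times are all similar on challenging beams. Evidence for concealment rests on one line and other labs' results are mixed, so the analyst must compare crawled and walked times within each diameter.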